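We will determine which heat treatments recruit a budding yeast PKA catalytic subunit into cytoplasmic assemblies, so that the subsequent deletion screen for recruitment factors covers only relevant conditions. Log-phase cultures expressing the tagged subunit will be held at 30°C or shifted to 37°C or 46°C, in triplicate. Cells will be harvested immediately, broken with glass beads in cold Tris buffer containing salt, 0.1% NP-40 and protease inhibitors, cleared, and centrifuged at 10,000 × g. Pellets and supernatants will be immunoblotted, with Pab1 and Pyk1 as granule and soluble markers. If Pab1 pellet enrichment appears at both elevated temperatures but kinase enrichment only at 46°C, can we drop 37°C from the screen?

What does the pellet actually measure? It holds assemblies that survive lysis and are large enough to sediment. The screen concerns assemblies in living cells, so I need to know whether those are the same set.

Could recovery during harvest erase the signal? Immediate harvesting makes that risk smaller. Could chance explain it? Triplicates help there. Could the tag prevent recruitment altogether? Enrichment at 46°C argues against that, and Pyk1 helps exclude unbroken cells.

What does the buffer do besides extract protein? It dilutes the cytoplasm enormously. Its salt weakens electrostatic contacts, while detergent and cold can weaken hydrophobic ones. A protein held loosely in a liquid-like assembly can leave within seconds to minutes. The clearing spin may also discard some larger material.

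Would that affect both temperatures equally? Probably not. At 46°C, many proteins enter stable aggregates that withstand extraction. Recruitment at 37°C is more likely to be reversible and easily washed out. Your proposed pattern could therefore appear even if the kinase is recruited at both temperatures.

Does Pab1 protect against this mistake? Only partly. It shows that the cells responded and that Pab1 assemblies survived. Those assemblies are quite stable once formed. The kinase could wash off them, or occupy separate bodies that dissolve completely. Pab1 would look the same either way.

What would a wrong decision cost? You could miss the factors behind regulated recruitment and screen mainly for effects on severe heat aggregation.

I would not drop 37°C on this blot. I cannot say that the kinase assembles there, but I am confident that this fractionation cannot exclude it. First image live cells carrying the subunit with a monomeric fluorescent tag at its own locus. Hold them at each temperature for your planned times, using 46°C as the positive control. Drop 37°C only if the kinase shows no more foci there than at 30°C.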